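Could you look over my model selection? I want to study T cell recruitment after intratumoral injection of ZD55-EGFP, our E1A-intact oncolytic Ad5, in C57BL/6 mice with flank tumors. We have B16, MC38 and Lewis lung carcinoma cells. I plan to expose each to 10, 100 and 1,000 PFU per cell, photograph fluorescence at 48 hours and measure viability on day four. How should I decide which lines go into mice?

A quick ranking from those plates would wrongly eliminate B16. With ZD55, it shows essentially no EGFP or killing at your top dose, yet it expresses E1A and raises surface MHC I and CD80. Its injected subcutaneous tumors respond strongly, and that response requires CD8 T cells. Keep B16 without screening it again.

That pattern cannot be assumed for your other two lines, so test each in a few immunocompetent mice. When tumors reach about 80 mm³, inject 7.5 × 10^8 PFU in 50 μL intratumorally daily for five days, and follow growth against a vehicle group. This way of choosing costs animals and has not been compared with others, but it measures the response you need.

If you also need viral gene expression in a dark line, blot for E1A one to two days after 1,000 PFU per cell. Include uninfected cells, cells washed and harvested immediately after virus addition, and permissive human A375 cells. New E1A reveals entry that the photographs missed. Advance whichever lines respond in mice, however dim their wells.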